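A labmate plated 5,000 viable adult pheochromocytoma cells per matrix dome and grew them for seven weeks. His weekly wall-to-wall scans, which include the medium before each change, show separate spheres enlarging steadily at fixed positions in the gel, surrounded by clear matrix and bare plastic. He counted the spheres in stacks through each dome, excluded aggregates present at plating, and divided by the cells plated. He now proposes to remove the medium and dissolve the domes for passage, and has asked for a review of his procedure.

His procedure suits these wells. Dome counts become misleading when cells migrate out and form organoids on the surrounding floor, as adult pheochromocytoma cells can from about two weeks. In such cultures, the cells inside may also form a web that contracts into a dense cluster resembling a giant organoid.

His scans already cover the places and times at which this would show. The plastic stayed bare, and each sphere grew in its own position without any web forming. The dome therefore contains the population he wants to measure, and he can finish in the usual way.

1. He should count through the full depth of each dome, marking every sphere once even if it appears in several focal planes.
2. He should apply the same size threshold to all wells and continue to exclude plated aggregates by consulting the baseline images.
3. He should divide each count by 5,000 and report organoids per viable cell plated, stating the culture day and that they grew inside the matrix. Replicate wells describe variation within this donor only.
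4. He can remove the medium, dissolve the domes with the laboratory's usual cold recovery procedure, and collect the spheres by gentle centrifugation. There is no outside fraction to collect or contracted cluster to set aside.
5. He should check that the gel has come away completely and compare the recovered number with his final count before replating.
6. He should reserve an aliquot and compare synaptophysin, chromogranin A, SOX10 and nestin with the original tissue, since growth alone does not establish tumour identity.

The yield can be reported as he calculated it, and the passage can go ahead. The conclusion applies to this culture, so the next donor's cells will need their own scans before he relies on dome counts again.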